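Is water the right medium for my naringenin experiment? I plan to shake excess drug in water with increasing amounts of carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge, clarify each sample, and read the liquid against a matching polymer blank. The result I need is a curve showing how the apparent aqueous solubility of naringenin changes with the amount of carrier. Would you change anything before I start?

Stay with water. Ethanol matters when you want a drug-rich powder from this network, because soaking in it and filtering gives around ten times the loading of freeze-drying an aqueous supernatant. You are measuring solubility in water, so the aqueous liquid is exactly the sample you need, and an ethanol run would answer a different question. Include a tube without carrier, hold the temperature constant, and shake until the readings stop changing. Clarify every sample the same way, subtract your blanks, and plot naringenin concentration against carrier concentration as planned.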